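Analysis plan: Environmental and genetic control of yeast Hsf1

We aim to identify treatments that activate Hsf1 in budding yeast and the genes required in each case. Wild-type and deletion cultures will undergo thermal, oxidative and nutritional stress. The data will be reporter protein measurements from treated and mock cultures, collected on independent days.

Reporters will be qualified separately for each stress, since strong heat induction does not establish sensitivity to anything else. Synthetic heat shock element (HSE) reporters can register peroxide but overlook starvation, whereas tagged Hsp26 and Btn2 can behave conversely. Requiring concordance could reject both responses.

Each background will therefore receive HSE-lacZ, Hsp26-GFP and Btn2-GFP in separate strains, assayed at OD600 0.2-0.8. Enzyme activity will be normalized to total protein, and immunoblot bands to actin.

A wild-type pilot will cross all reporters with all stresses over a range of doses and durations. Fold induction equals treated signal divided by identically handled mock signal. Because support for these preferences is limited and inconsistent between laboratories, this pilot will determine the assignments.

Reproducible induction of any one reporter defines a candidate, whose Hsf1 dependence will be tested by mutating that promoter's HSEs. Uniformly flat results will be recorded as activation not detected.

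Deletions will be scored with the assigned reporter. A second stress, not necessarily heat, will establish that it remains functional.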